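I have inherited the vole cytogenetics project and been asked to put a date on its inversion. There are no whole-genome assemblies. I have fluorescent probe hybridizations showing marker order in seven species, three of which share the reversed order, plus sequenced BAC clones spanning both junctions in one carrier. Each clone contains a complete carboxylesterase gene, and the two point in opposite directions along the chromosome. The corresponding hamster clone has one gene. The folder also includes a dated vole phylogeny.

A quick date from those two genes could make the inversion far too old. I would be assuming that staggered breaks created the second copy, when the inversion could have split a longstanding tandem pair. Hamster cannot settle this, since duplication could postdate its split. Nor can parsimony, because breaks between duplicates are not rare enough to ignore.

So the hybridizations are my main dating evidence. I will place the inversion between the three carriers' common ancestor and their separation from the nearest noncarrier.

Then I will align the junctions with each other and the uninverted sequence, looking for shared intergenic DNA and gene fragments. Two complete genes already make me suspicious, so I want a gene family tree and a check for adjacent copies in an uninverted vole.

Corrected synonymous divergence K and a per-lineage vole neutral rate r give me T = K/(2r). Unless both structure and interval support a joint origin, T is only an approximate ceiling, and even that fails if gene conversion continued after inversion.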